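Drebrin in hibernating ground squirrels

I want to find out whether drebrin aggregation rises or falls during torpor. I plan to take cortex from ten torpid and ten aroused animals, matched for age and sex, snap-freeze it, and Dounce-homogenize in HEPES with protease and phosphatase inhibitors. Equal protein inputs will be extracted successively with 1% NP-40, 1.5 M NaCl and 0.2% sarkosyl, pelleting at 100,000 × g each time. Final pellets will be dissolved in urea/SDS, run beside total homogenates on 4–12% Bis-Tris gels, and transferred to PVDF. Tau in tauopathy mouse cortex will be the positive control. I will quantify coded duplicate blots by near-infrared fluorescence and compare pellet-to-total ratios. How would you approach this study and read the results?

We should first ask what could put drebrin in that final pellet. Aggregates could, but drebrin normally binds filamentous actin in dendritic spines, next to postsynaptic densities that resist detergent. NP-40 leaves much of that structure intact. High salt and sarkosyl should strip away a good deal of drebrin, but we cannot assume that 0.2% sarkosyl removes it all, and the surviving scaffold will sediment at 100,000 × g.

That matters because torpor remodels these very structures. Spines retract and synaptic proteins redistribute as the animal cools, then recover on arousal. A lower pellet ratio could therefore mean that drebrin has left the spine cytoskeleton, and a higher one could mean tighter binding to it. Neither requires aggregation. The tau control shows that we recover robust aggregates, but says little about whether we exclude normal assemblies.

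Other worries are better covered. Dividing by total drebrin accounts for changes in abundance. Snap-freezing and phosphatase inhibitors limit drift in phosphorylation, which could otherwise alter binding during extraction. Urea/SDS should dissolve most pelleted drebrin, and the gels and fluorescent detection suit the measurement.

So we need to test the scaffold explanation directly. If the difference disappears when actin is dismantled, ordinary binding is the likelier cause. If it persists after actin is released, and does not track postsynaptic material, aggregation becomes more plausible, though still unproven.

I would run the study with two additions. We should give a matched aliquot an actin-depolymerizing treatment, such as gelsolin with calcium under protease inhibition, before fractionation. We should also probe pellets and totals for actin and PSD-95, to confirm that the treatment worked and reveal scaffold carryover. I am fairly confident that the original design risks mistaking spine remodelling for aggregation, although I cannot predict the direction, so we would read the ratio alone as a change in detergent insolubility.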